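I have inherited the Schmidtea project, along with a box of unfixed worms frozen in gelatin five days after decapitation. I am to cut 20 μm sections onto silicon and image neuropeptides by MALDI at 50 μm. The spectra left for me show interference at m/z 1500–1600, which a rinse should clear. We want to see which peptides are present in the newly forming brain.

Rinsing means I must then dry very soft tissue. I would normally grab the nitrogen gun, but planarian sections can crack that way, and in the desiccator too. Surface tension is the likely culprit, so I want supercritical CO₂ drying, where no liquid surface retreats through the new head.

I'll do my dips beside the microscopy facility's critical point dryer, since the chip must never dry on the way: ice-cold 150 mM ammonium acetate for 10 s, pure isopropanol for 30 s, then straight under about 10 ml of isopropanol in the chamber. I'll fill with bone-dry liquid CO₂ (90 s slow, 30 s normal), purge for 4 min, and stay above 1200 psi and 31 °C for 4 min. Then I'll bleed slowly, still warm, to 550 psi and vent.

Afterward I'll sublime about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid and humidify over 1 ml of 5% acetic acid for 225 s at 85 °C.

Peptide recovery is unquantified and I could still lose tissue, so I'll take before-and-after photographs, confirm the interference has gone, and check known peptides against nuclear-stained ganglia.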